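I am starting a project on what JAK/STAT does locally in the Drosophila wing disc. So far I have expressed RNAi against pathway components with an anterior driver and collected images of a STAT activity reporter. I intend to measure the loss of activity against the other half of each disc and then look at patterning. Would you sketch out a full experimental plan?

Plan around the expectation that the other half changes too. JAK/STAT restricts expression of its ligand, Unpaired (Upd). Cells depleted of Stat92E or Domeless (Dome) overproduce it, and their responsive neighbours signal above normal, which can change their fate. The first two steps matter most.

1. Pick the inhibitor for what it does to ligand. For a local block, use dominant-negative Dome, which lacks the intracellular domain and traps Upd. It may inhibit less strongly, but avoids the spillover caused by RNAi.

2. Collect separate control discs under identical staging and imaging conditions. Divide background-subtracted anterior signal by control anterior signal, and posterior by control posterior. With RNAi, expect values below and above one, respectively. Your proposed baseline would conceal the increase and overstate the loss.

3. Follow upd by in situ hybridization from early to late third instar. Its broad distal expression normally resolves into five hinge spots. Look for stronger, unresolved expression in depleted tissue, and check independently whether stat92E mutant clones retain upd in the pouch.

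4. Examine posterior fate, scoring loss of the notum marker mirror and ectopic Nubbin.

5. Test ligand dependence by coexpressing the trap with dome RNAi. Use a hairpin against the deleted intracellular region so that the trap is spared. Ectopic wings should disappear if escaping Upd causes them. Do not count on removing Wingless to suppress them.

Avoid using a posterior driver as a reciprocal control. Those cells need JAK/STAT to offset Engrailed's effects on survival and cycling. Inhibition can shrink that compartment to roughly a quarter of its usual relative size, and dIAP1 or Cyclin A restores it only partly.

The size and reach of the neighbour effect are not established, and repression of upd may be indirect. Evidence for rescue by the trap rests on wing fate, so measure the reporter in your rescue discs as well.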